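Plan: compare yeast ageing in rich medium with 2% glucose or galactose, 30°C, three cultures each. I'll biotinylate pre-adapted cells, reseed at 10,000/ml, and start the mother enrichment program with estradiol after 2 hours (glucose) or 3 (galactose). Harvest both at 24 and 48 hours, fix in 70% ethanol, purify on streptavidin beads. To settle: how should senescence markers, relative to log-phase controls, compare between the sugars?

My first question is whether equal hours mean comparable replicative ages. Young cells divide roughly every 90 minutes on glucose and perhaps every 100 to 120 minutes on galactose, so at 24 hours the galactose mothers could be a few divisions behind. That could make them look somewhat healthier. But pre-adaptation removes the lag from switching sugars, and glucose mothers slow markedly as they enter senescence, which lets steadily dividing cells catch up. To explain a large difference at 48 hours, galactose mothers would need to remain well short of the age at which senescence begins. I would expect both groups to have completed roughly twenty or more divisions by then, so I doubt the lag would dominate. Bud scar staining on the purified cells will show the size of any gap.

I also wonder whether the sugar could run out, turning this into a starvation comparison. With daughters arrested, 10,000 mothers per ml produce only several hundred thousand cells per ml, or somewhat more after the initial outgrowth. That is far below saturation, so the diets should remain as intended unless escapers overgrow a culture, which would be visible as turbidity.

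That leaves the biology. Glucose represses respiration, whereas galactose supports substantial respiration alongside fermentation. Mitochondrial decline is closely tied to the slow, enlarged state of old glucose-grown mothers, so I would expect sustained respiratory activity to make that course less common. This part is a mechanistic prediction, and I am more confident of its direction than its size.

I expect senescence markers to rise substantially on glucose, especially by 48 hours, and considerably less on galactose, each relative to log-phase cells in the same sugar. With similar bud scar counts, I would read that as less senescence at a comparable age, without assuming that galactose also extends lifespan.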